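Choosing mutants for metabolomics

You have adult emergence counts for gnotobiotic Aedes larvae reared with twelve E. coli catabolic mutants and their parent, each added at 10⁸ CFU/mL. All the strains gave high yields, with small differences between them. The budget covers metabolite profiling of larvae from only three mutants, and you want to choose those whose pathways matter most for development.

The usual first move is to add replicates until the mutants can be ranked. That ranking could discard your best candidates, because a heavy inoculum probably feeds larvae ready-made metabolites that cover for a missing pathway. Lower the dose before choosing.

1. Rear individual sterile first instars with washed cells of each strain at about 10³ and 10⁸ CFU/mL, verified by plating. Include equal food, uninoculated controls and five independent replicates. If the parent fails at the low dose, use the lowest dose that works.
2. Score adults, stalled larvae and deaths daily for 14 days. Count viable bacteria in the water over time and in fourth instars.
3. Fit the binomial model adult ~ strain * dose + (1 | replicate), with corrected comparisons against the parent within each dose.

Shortlist mutants that give fewer adults at the low dose despite normal counts, since reduced counts could explain a loss by themselves. Complement them, then profile at that dose. Masking is documented only for fatty acid degradation, so let the two doses decide for other pathways.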